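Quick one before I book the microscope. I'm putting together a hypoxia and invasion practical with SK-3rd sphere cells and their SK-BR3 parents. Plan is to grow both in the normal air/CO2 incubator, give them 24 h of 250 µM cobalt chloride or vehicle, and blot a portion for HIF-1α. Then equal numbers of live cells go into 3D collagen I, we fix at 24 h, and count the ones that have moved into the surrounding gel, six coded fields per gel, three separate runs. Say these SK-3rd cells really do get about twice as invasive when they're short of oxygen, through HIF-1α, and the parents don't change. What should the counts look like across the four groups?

If this gave a misleading result despite a good blot, I'd look first at the transfer into collagen. The blot shows HIF-1α at the end of treatment, but the cells invade over the following day, presumably without cobalt. HIF-1α is degraded within minutes once its hydroxylases are working again, so you could have a strong band and no difference in counts.

For that to happen, though, the downstream response would also have to disappear early in the assay. Cobalt taken up by cells doesn't all leave with a wash, and a day of induction builds up target proteins that generally last for hours to a day or more. I'd expect washout to trim the effect at most. A spare gel or replated sample harvested partway through would let you check a HIF target.

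The other candidate is cobalt itself, which also causes oxidative stress and doesn't reproduce everything about low oxygen. To erase your effect, it would need to roughly halve movement in the surviving SK-3rd cells. That is possible with a toxic dose, but you're loading equal live numbers, and general toxicity should also pull down the treated parents. Since you're supposing the response runs through HIF-1α, which cobalt stabilises well, it is a suitable stand-in here.

I'd book the microscope and expect cobalt-treated SK-3rd to give up to about twice the count of vehicle-treated SK-3rd, with the two SK-BR3 groups about equal. For illustration, 20 cells per field would become roughly 35–40 in SK-3rd, while parents starting at 10 would stay near 10. The sphere cells may well start higher, but your premise doesn't fix that, so compare each line with its own vehicle. Both lines should show more HIF-1α with cobalt, even though only one becomes more invasive.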